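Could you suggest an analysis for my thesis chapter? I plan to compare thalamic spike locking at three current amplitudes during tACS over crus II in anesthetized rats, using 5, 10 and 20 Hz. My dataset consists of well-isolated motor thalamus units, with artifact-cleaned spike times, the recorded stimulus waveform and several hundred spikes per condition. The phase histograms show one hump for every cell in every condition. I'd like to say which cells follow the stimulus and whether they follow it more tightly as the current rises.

Use the ordinary phase-locking value (PLV) for the whole chapter. It misleads when a cell fires at two phases about half a cycle apart, because the two groups of spikes cancel in the average. That is common in rat thalamus during cerebellar stimulation at 80–125 Hz. Your frequencies are far below that band, and each of your histograms has one hump, which is exactly the shape that PLV summarizes well.

Here is how I would proceed.

1. Give every spike a phase θ, in radians, from the recorded stimulus waveform. Keep the same zero point throughout, such as the upward zero crossing, so that phases are comparable between conditions.

2. For each cell, frequency and amplitude, take the N spike phases and calculate PLV = |mean(exp(iθ))|. In practice, average the cosines, average the sines, square both averages, add them and take the square root. The result runs from zero for evenly spread spikes to one for spikes at an identical phase.

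3. Compare each value with its 99th-percentile chance level, about 2.1/√N. With 400 spikes, that is roughly 0.105. Use each condition's own spike count, since smaller samples give larger values by chance.

4. For conditions that pass, take the angle of the same mean vector as the preferred phase. It tells you where in the cycle the hump is centered.

5. Plot PLV against current for each cell, with a separate panel for each frequency. Make the amplitude comparison within cells, and account for cells that come from the same rat.

In the chapter, give the fraction of cells that pass in each condition, along with spike counts and a few representative histograms. Where PLV climbs with current, conclude that stronger stimulation concentrates the spikes more tightly around their preferred phase.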